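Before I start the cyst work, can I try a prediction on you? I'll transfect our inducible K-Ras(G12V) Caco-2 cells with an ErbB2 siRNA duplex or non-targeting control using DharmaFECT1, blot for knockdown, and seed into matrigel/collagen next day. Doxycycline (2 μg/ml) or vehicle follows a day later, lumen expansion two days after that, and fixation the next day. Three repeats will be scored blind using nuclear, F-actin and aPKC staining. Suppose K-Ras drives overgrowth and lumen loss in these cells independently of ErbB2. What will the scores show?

I'd expect the ErbB2 knockdown to score about the same as the non-targeting control. With doxycycline, both should give mostly enlarged, filled or multi-lumen structures, with more nuclei and disorganised F-actin and aPKC. With vehicle, both should mostly form a single lumen lined by those apical markers. If K-Ras doesn't need ErbB2, removing the receptor leaves its effect intact, even with a convincing blot.

With only one duplex, I do wonder about silencing of partly matching transcripts. To change this prediction, though, that particular sequence would have to hit something needed for cyst formation or the K-Ras response, and hit it hard enough to shift the scores. That's possible, but there's no reason to expect it, and your vehicle arm would reveal a general effect on the cysts. It would matter much more if you saw a rescue and wanted to credit ErbB2.

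You're also fixing about five days after transfection, when knockdown usually persists. So expect a clear doxycycline effect in all three repeats, with no rescue by ErbB2 siRNA.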